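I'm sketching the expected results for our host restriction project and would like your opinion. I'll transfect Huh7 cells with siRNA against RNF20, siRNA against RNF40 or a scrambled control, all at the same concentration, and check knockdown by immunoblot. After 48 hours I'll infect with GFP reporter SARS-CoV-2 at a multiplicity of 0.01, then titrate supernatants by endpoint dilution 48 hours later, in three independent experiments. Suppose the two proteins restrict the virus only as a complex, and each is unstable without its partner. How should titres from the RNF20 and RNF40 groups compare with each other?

A cell receiving either siRNA loses the targeted message over the first day, and the corresponding protein then decays. Its partner, left unpaired, is degraded too. By infection at 48 hours, both groups should have reached much the same state, with little of either protein and little functional complex. At a multiplicity of 0.01, most cells meet the virus only in later rounds, so that state must last until about 96 hours after transfection. Division dilutes the siRNA, but good knockdown usually persists that long, and both groups follow the same schedule.

Unequal depletion could still separate them, because multiple rounds of replication magnify differences in residual restriction. However, endpoint dilution barely resolves differences of roughly two- to threefold, so one siRNA would need to perform substantially worse. Blotting both proteins in both groups, at infection and harvest, would reveal that.

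The cell might also lose unintended transcripts or mount an interferon response to the duplex. Equal concentrations match the general transfection burden, and Huh7 cells respond fairly weakly to such RNA. Sequence-specific effects remain possible, but one would have to shift virus yield severalfold, and nothing here suggests that. A second siRNA or rescue would address any unexpected divergence.

The RNF20 and RNF40 groups should therefore give similar titres, probably within roughly half a log of each other, with both above the scrambled control provided growth has not plateaued. Each siRNA should also deplete both proteins on the blot. Matching titres fit the shared complex model, although they cannot show which subunit acts directly in restriction.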